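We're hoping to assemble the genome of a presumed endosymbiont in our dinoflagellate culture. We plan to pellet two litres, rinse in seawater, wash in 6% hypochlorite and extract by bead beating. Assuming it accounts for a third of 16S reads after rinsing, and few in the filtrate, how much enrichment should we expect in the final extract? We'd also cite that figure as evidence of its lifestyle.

You're relying on a destructive cleanup to spare your target. That works only if most of the target is sheltered and the shelter holds. Otherwise, purification discards the thing being purified.

Your shelter is the algal cell. Bleach may damage DNA within it, or much of your bacterium may be in an exposed extracellular stage. You could lose genome coverage and then wrongly decide that the organism is a surface dweller.

So don't count on any enrichment. Although the reason is unsettled, a bacterium that really inhabits these algae can slip from your starting share to below 5%. Keep rinsed cells for the assembly, and try bleach on a small aliquot first. If the share drops, publish both percentages and write "closely associated, location unresolved" until confocal imaging with a specific probe places it.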